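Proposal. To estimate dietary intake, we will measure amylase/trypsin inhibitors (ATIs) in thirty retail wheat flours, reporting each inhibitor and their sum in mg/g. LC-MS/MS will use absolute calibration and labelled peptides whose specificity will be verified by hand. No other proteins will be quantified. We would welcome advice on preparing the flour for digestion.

Review. Confusion between near-identical inhibitors would be most reviewers' objection, but your manual peptide verification answers it.

My concern is that you will describe a whole material from whatever survives its preparation. Every discarded liquid or solid can carry off some constituents preferentially. Soil scientists meet this when they rinse salt from a mineral fraction: organic carbon leaves too, and unequally from different soils.

Your equivalents of the rinse water are the flour residue and any supernatant poured off after precipitation. ATIs are only a few percent of flour protein, so a protein assay would scarcely register their departure. You would underestimate intake, by different amounts for different flours.

The tempting choice is hot propanol with Tris and DTT, then acetone, because it recovers nearly all the protein. Yet it can give less ATI than plain bicarbonate, particularly 0.19, 0.53 and WASI. Whether dissolution, precipitation or digestion is responsible remains unsettled.

I would extract 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature. Vacuum-dry the pooled supernatants, redissolve in equal volumes of Tris (pH 8.5) and 1-propanol, and add your standards. Then reduce, alkylate, dry and digest. Since other groups report mixed results, budget for a replicated comparison of both workflows on representative flours.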